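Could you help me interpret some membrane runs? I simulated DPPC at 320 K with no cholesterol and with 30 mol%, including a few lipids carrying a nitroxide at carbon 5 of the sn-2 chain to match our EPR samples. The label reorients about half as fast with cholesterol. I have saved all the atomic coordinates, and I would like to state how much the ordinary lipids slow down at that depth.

They may hardly slow at all. Expect much higher order with little change in time, even when the label slows twofold.

For unlabelled lipids, take u as the normalized cross product of the two C–H bonds at sn-2 carbon 5. Fit ⟨P2(u(0)·u(t))⟩ to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², confirming the plateau. Report order S and effective time wτ1 + (1 − w)τ2 separately. Deriving time from order through a fixed-diffusion cone model would predict a spurious speed-up.

Results vary between laboratories, so check this in both of your runs.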